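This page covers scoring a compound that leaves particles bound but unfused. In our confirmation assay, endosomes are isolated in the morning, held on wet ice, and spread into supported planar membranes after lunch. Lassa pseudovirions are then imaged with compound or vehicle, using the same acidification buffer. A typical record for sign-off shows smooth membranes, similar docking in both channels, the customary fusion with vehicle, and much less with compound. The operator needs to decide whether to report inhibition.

Docking without fusion can be an artifact when membranes are made from endosomes that have been frozen, in which case the vehicle channel suffers too. Our endosomes go from isolation to membrane within hours, unfrozen, so that cause is absent. Score the result as inhibition in the ordinary way.

1. Count docked and fused particles over the same observation time in both channels, because a longer movie can capture more events.
2. Divide fused by docked for each channel. This removes differences in how many particles were in view.
3. Calculate 1 − (compound efficiency / vehicle efficiency). Use that afternoon's vehicle value, since it reflects the same endosomes and particles.
4. Record the docking counts and membrane appearance. Similar docking supports the conclusion that the compound acts after attachment.
5. Repeat with independent isolations and report the spread, because particles on one membrane are not biological replicates.
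6. Sign off the compound as reducing fusion under these conditions. No storage test is needed, and the normal vehicle result already shows that the membranes work.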